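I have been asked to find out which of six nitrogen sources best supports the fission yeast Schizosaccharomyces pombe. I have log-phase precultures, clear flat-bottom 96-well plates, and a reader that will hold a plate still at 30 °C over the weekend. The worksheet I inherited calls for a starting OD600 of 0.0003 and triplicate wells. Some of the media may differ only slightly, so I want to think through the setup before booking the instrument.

These curves arise as cells sink, divide on the plastic, and scatter light from a beam crossing one small part of the well. That part has to represent the whole floor. At 0.0003 I would probably be growing scattered islands, and their chance positions could make one nitrogen source look better than another. Delivering almost identical founder numbers would not protect me.

What I need is a continuous carpet. I will aim for OD600 0.01, calculated from a cuvette measurement, in 200 µL. I will read every half hour and keep the plate still, since basic shaking may just create clumps.

Those figures rest on limited experience with budding yeast, and my cells have a different size and shape. I will therefore try 0.003, 0.01 and 0.03 first, with four wells per density in each medium. After about a day I will look underneath, and distinct colonies will tell me to seed more heavily. The main run gets the lowest density at which the floor is evenly covered and the replicate traces coincide.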